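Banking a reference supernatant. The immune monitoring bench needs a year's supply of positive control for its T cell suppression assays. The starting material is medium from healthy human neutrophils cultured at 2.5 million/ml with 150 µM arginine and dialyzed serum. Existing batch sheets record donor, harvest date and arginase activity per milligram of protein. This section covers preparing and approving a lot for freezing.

1. Pilot harvests at 30 minutes and 24, 48 and 72 hours, because the expected timing comes from one laboratory.
2. Plan on 72 hours for production. A small stimulatory factor appears within minutes, and arginase needs two to three days to override it.
3. Never approve lots on enzyme activity alone. First-day medium can be rich in arginase yet boost division.
4. Freeze only arginine-depleted lots that push proliferation well below the donor's activated medium control. Require reversal by 1,000 µM arginine, which confirms the cause.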